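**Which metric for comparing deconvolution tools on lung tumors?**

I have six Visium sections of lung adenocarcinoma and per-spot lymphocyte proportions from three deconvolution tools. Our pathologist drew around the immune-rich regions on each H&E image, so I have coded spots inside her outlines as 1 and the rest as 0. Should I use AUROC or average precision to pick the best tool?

**Best answer:** Check your zeros first. Outlines can omit entire dense infiltrates, and both metrics then punish a tool for finding them.

On each slide, pool unmarked spots exceeding any tool's upper quartile plus 1.5 interquartile ranges. Add equally many random spots and some outlined ones. Have a second pathologist, blind to groups and predictions, grade shuffled, spot-sized crops from 1 to 3 for infiltration. If candidates exceed random spots (one-sided rank-sum test) and resemble outlined ones, suspect omissions. Rescore with reviewed spots corrected, then with disputed spots excluded. If the ranking changes, it is unresolved.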